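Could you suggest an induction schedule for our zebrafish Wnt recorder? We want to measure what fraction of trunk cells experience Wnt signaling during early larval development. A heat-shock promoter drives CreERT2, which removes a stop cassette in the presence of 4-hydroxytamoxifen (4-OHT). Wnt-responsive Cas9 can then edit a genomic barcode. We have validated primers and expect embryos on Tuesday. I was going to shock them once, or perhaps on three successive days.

Plan on many short pulses. Each shock probably supplies CreERT2 so briefly that few cells recombine, leaving the rest unable to record Wnt. Three widely spaced shocks add little, whereas cycling can raise editing in responsive tissue from roughly a fifth to roughly four fifths without obvious extra mortality.

1. At 8 hours post-fertilization (hpf), give 35 minutes at 37°C, then incubate overnight in 10 µM 4-OHT at 28.5°C.
2. At 24 hpf, put carriers singly into PCR tubes with 100 µl of 10 µM 4-OHT in embryo medium.
3. With lid heating off, run 16 thermocycler cycles of 25 minutes at 37°C and 45 minutes at 28.5°C. Refresh the drug after cycle four.
4. Around 48 hpf, give four more hours in dishes of 10 µM 4-OHT at 28.5°C, then wash.

The evidence is thin and comes from a different pathway, so sequence single-shock and cycled drug-free siblings too, and follow survival through day six. Expect larger deletions. Keep short amplicons during cleanup and report the fraction you cannot map.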